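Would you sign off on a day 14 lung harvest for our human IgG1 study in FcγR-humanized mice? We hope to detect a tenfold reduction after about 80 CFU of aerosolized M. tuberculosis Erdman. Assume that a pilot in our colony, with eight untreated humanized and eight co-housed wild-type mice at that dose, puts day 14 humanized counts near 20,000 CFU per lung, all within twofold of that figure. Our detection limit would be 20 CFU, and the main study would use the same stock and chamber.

On those figures, yes. The time to question a two-week harvest is when it has simply been copied from wild-type work. Humanized mice carry less M. tuberculosis in their lungs at that stage, before catching up by four weeks, and the lower baseline can leave too little space beneath it to measure protection.

Your pilot would answer that concern in the right colony, at the right dose and on the right day. A tenfold fall from 20,000 leaves 2,000 CFU, which is a hundred times your detection limit. Even a mouse at the bottom of your range would go from 10,000 to 1,000. The scatter is also small beside the effect you want to see. It wouldn't matter if the wild-type counts were higher still.

Randomize humanized mice to the IgG1 or its isotype control, dose them as planned, and expose both groups together under the pilot conditions. Keep the day 14 harvest and compare their log10 lung counts.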